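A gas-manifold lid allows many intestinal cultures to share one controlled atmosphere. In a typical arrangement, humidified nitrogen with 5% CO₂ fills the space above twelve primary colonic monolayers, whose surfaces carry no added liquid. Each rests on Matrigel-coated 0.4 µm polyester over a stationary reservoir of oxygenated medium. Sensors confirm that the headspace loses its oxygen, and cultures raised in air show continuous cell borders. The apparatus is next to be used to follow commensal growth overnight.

First replace the cell support with 8 µm polyester carrying a thin, bonded collagen film. Whether oxygen is excluded by a manifold or a plug, the cells face an anaerobic air-liquid interface with static feeding. On conventional membranes they can develop holes, and bacteria can bring loss of most of the sheet. Enlarging the pores without adding the film leaves cells unable to reach confluence.

To make the support, expose the membrane to plasma for 5 minutes and to 5% aqueous 3-aminopropyltriethoxysilane for an hour. Wash, give it 30 minutes in 1% glutaraldehyde, and let it dry. Cast 200 µL of neutralized collagen I (1 mg/mL) per 12 mm mold, allowing 30 minutes at 37 °C. Unmold and dehydrate at 40 °C for a minimum of 5 hours. After three water rinses, tape it to an oxygen-impermeable insert, disinfect with 70% ethanol, dry, rinse with PBS, and apply 1% Matrigel.

Experience extends only to a day or two of coculture. Run both supports in the manifold with bacteria and image their entire surfaces, since viability stains overlook detached cells.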